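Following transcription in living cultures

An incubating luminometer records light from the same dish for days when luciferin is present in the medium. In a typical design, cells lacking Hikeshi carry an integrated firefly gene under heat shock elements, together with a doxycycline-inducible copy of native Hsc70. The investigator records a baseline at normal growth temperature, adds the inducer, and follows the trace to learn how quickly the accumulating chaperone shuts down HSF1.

A continuous trace reports the pool of working enzyme, just as a lysate does:

Light ∝ luciferase synthesis rate × lifetime of active luciferase.

To reduce the first term, Hsc70 must reach HSF1 in the nucleus, and stronger induction cannot substitute for the missing importer. The second term remains within its reach, because firefly luciferase is a cytoplasmic HSP70 client. The trace may therefore climb after induction while HSF1 activity stays the same.

The essential change is to induce Hsc70 bearing a classical nuclear localization signal, which bypasses Hikeshi by using importin-α/β. Keep native and export-tagged versions as compartment controls, and verify all three by microscopy. Record companion dishes that express the same luciferase constitutively, induce them identically, and divide the reporter trace by theirs at each time point. Harvest further dishes along the way for HSPH1 and HSPA1A qPCR, and interpret a decline as repression only when these transcripts also decline.

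The expected climb is extrapolated from transient expression in a single knockout cell type, and stabilization is only its plausible cause. The constitutive dishes help show whether it applies in a given line.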